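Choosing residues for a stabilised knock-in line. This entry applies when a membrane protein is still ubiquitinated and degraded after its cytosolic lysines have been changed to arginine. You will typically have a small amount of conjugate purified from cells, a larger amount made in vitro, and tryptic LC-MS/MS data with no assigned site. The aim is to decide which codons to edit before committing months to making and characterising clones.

An empty site list is a poor guide to editing, because routine preparation and searching can hide ubiquitin on cysteine, serine or threonine. Map these residues first.

1. Begin with your most abundant conjugate. Identification needs only some molecules to remain intact, so thioesters as well as oxyesters can be found after boiling, SDS-PAGE and in-gel digestion.
2. Make survival standards, because the supporting evidence covers a single enzyme. Charge an E2 and its active-site serine mutant using E1, ubiquitin and magnesium ATP at pH 7.5 and 37 °C for 30 minutes. Prepare matching tubes without ATP.
3. Keep thiol reductants out, as they release cysteine-linked ubiquitin. Leave out iodoacetamide too, as two additions weigh the same as diglycine.
4. Denature the cellular material in SDS at room temperature. Ten minutes at 95 °C can remove ester-linked ubiquitin that you cannot spare. Compare heated and unheated standards on a gel.
5. Digest all bands alike, overnight with trypsin in 50 mM ammonium bicarbonate, so that the standards report on your actual handling. Extract with 50% acetonitrile and 5% formic acid.
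6. Search for 114.0429 Da on lysine, cysteine, serine and threonine, including triply and quadruply charged ions. Insist on accurate mass, absence from uncharged controls and fragments that resolve adjacent serines, or you may edit the wrong codon.
7. Repair the preparation if the standards fail. If only the substrate is blank, overnight hydrolysis remains possible. Consider Arg-C Ultra plus Lys-C at pH 5 and 37 °C for 3 hours. Its benefit for diglycine is unknown, so run the standards both ways.
8. Shortlist localised sites and test their mutants for ubiquitination and turnover before editing. Do not rank them by intensity, since losses may be large. Keep undetected residues under consideration, because thinly spread modification and poorly detected peptides can escape a working protocol.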